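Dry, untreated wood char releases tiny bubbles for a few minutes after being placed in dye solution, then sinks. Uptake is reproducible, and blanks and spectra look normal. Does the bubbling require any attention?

No, the bubbling is normal. Dry wood char holds air in its pores, and water pushes that air out as it soaks in. Once enough has been replaced, the particles sink. With reproducible uptake and normal blanks and spectra, you can carry on as you are.

Wetting only matters if you later measure kinetics over the first few minutes or pack a column. For those, soak the weighed char in water overnight first, and allow for the carried-over water when calculating dye concentration.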